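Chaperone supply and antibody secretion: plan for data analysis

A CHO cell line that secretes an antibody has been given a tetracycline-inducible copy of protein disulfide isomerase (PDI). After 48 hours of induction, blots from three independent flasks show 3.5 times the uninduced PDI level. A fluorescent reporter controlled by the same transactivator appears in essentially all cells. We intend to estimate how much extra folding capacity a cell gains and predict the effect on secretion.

The estimate depends most on how the extra PDI is shared among cells. The reporter establishes that the transactivator is active, yet PDI could be made or degraded unevenly. Agreement between flasks would not expose this.

We will therefore fix induced and uninduced cells at the same dose and time point, stain for PDI, and identify every cell by Hoechst. Exposures will stay below saturation, and background will be subtracted.

A histogram that moves as a whole supports using 3.5 throughout. If only part moves, the uninduced cells will define a gate, giving the responding share f for each flask. For cells of similar size and starting level, the responders' ratio is R = [3.5 − (1 − f)r]/f, where r is the others' level relative to baseline. For illustration, f = 0.25 and r = 1 give R = 11. Overlooking a slight rise in the others would exaggerate R, so we will vary both r and the gate.

Secretion will be predicted for each group and combined by cell share. Uneven accumulation is too little documented to presume either outcome beforehand.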